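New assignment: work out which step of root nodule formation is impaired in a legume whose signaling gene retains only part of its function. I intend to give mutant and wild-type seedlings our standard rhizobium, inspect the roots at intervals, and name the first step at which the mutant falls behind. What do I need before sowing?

Most people would begin with one inoculant, but that choice can determine the answer. The weak Medicago truncatula mutant nsp2-3 starts nodules late with Sinorhizobium meliloti 1021, yet shows no visible early lag with S. medicae WSM419, although other defects persist. Wild-type timing looks alike with both. If my plant behaves similarly, my control won't warn me. I'll sow twice as much, apply two effective strains separately, and compare mutant with wild type within each at 4, 10 and 18 days after inoculation. Every conclusion will carry its strain's name.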